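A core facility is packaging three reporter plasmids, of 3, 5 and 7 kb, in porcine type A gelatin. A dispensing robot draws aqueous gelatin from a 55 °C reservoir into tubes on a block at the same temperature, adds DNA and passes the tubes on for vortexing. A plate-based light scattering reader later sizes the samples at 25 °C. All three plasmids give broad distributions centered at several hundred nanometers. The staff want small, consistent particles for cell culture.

The telling detail is that the gelatin is still at 55 °C when the DNA arrives.

**Question 1. What should the staff change first, and why?**

They should lower the mixing temperature. Hot assembly can more than double particle diameter and makes sizes much more variable, and reading the plate at 25 °C does not substitute for mixing cool. They should dissolve the gelatin at 55 °C in purified water near pH 6, without added salt, then let the reservoir, block and DNA settle at 37 °C. Room temperature also beats hot mixing, and the edge of 37 over 23 °C is uncertain. Loss of gelatin's helices above about 40 °C is a possible explanation.

**Question 2. How should they then choose a formulation?**

The robot should add 100 µg/mL plasmid to an equal volume of gelatin, followed by one minute of vortexing at maximum speed. Gelatin concentration equals the mass ratio times the DNA concentration, so stocks of 2–10 mg/mL cover 20:1 to 100:1. For each plasmid and ratio, they should measure diameter, polydispersity index and zeta potential. The target is 150–200 nm with an index near 0.2, at a slightly positive or negative charge. They must never interpolate, because a neutral ratio between two good ones can form micron-sized aggregates. The temperature evidence is narrow, so both screens need repeating for a different gelatin or buffer.

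**Question 3. Does heat have any further use?**

Yes, it stabilizes particles that have already formed. Four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C are thought to gel the complexes, avoiding crosslinkers that might bond to DNA. Expect several times as many to survive in medium, though over half may still be lost. Support is limited to 30:1, so the staff should count cycled and uncycled samples by nanoparticle tracking before and after four hours in medium at 37 °C.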